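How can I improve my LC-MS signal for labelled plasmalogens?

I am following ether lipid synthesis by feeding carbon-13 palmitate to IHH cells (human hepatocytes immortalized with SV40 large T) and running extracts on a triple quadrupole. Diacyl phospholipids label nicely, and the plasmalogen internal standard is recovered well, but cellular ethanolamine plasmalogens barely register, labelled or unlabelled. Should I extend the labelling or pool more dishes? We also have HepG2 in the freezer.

Switch to control skin fibroblasts before changing the protocol. Good recovery of your standard points towards the cells, and IHH is markedly deficient in plasmalogens whichever instrument measures them. It has no detectable PEX7, so alkyl-DHAP synthase, which forms the ether bond, cannot enter peroxisomes by the PTS2 route. Pooling dishes would only measure a broken pathway more precisely.

Don't assume that thawing HepG2 solves this. Its PTS2 import works, but its plasmalogen levels differ between labs and can be very low. If you need liver cells, first assay your HepG2, your IHH and control fibroblasts together. Prepare samples by acid methanolysis, run them by gas chromatography, and divide C16:0 dimethylacetal by C16:0 methyl ester, or use the C18:0 pair. Treat HepG2 as normal only if it compares well with the fibroblasts.

The IHH finding rests on a single stock. To check yours, immunoblot alkyl-DHAP synthase and peroxisomal thiolase beside fibroblast lysate. Both are trimmed inside peroxisomes, so seeing only the larger precursors indicates failed import. Catalase staining will miss this, because catalase enters by PTS1.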